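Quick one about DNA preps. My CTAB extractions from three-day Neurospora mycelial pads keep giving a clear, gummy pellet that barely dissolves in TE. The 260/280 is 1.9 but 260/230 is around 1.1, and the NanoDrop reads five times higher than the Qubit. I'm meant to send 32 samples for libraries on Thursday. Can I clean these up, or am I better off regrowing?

Clean them up. That gum is almost certainly polysaccharide, and leftover RNA probably explains the inflated NanoDrop reading, so trust the Qubit.

Try two samples today. Dissolve in 400 µl TE at 55°C, spin out any remaining gel, and treat with RNase A (100 µg/ml, 37°C, 30 minutes). Extract with chloroform, bring to 2 M NaCl to keep polysaccharide soluble, and precipitate with two volumes of ethanol. Wash twice with 70% ethanol and dissolve in 10 mM Tris, pH 8.

If 260/230 reaches about 1.8 and the Qubit yield meets your facility's minimum, do the rest. Put stubborn ones through a plant DNA column.

Start backup cultures tonight and harvest at 18 to 24 hours, since young mycelium carries much less polysaccharide.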